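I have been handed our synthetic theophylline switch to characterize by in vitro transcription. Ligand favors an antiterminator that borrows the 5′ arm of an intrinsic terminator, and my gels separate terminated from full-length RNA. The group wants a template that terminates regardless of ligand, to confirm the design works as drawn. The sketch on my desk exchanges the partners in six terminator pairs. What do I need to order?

One template won't do. As few as four exchanged pairs near the loop can weaken a terminator despite identical pairing, GC content and U-tract, so I could get full-length RNA and wrongly blame the design. I'll exchange one, two, three and more pairs, starting separately from each end of the shared stretch. Every template, parent included, gets a partner lacking the aptamer and upstream antiterminator strand. I'll pick the smallest mutant that stays off with theophylline and whose partner terminates like the parent's. Tolerance may differ between hairpins, so my gels must set the limit.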